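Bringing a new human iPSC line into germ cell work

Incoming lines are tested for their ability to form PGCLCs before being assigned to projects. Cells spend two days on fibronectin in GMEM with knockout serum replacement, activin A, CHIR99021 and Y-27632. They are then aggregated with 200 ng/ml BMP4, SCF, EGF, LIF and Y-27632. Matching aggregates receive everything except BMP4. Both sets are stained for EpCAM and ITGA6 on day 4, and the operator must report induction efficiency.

1. Check the preinduction recipe. When it contains BMP4 together with a WNT agonist, further BMP4 can suppress induction in some lines, and BMP4-free aggregates cannot serve as negatives. This recipe uses activin A and CHIR99021 without BMP4, so proceed with the standard design.

2. Keep 200 ng/ml BMP4 in the aggregate medium. It is the first BMP4 these cells are given, and they need it for germline specification.

3. Use the matching BMP4-free aggregates as the biological negative control. They share the handling of the induced sample but should lack a distinct PGCLC population.

4. Gate live single cells, then the cluster high in both EpCAM and ITGA6 that appears with BMP4. Include single-stain controls, because spillover can mimic double positivity.

5. Report the positive percentage and the positive fraction multiplied by live cells per aggregate, since percentage alone conceals poor survival.

6. Test sorted cells for SOX17, TFAP2C, POU5F1 and NANOS3, with low SOX2, because surface staining alone does not establish identity. Repeat from another passage before approving the line.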